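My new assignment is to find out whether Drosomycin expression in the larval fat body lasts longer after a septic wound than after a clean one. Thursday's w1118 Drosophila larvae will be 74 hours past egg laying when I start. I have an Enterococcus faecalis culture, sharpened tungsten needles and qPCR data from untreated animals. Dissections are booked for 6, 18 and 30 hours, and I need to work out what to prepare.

I need living larvae with undamaged fat bodies, so mineral oil goes first on my list. My instinct was to prick in PBS, but there the body's pressure regularly drives fat body and gut through the opening. A steady hand will not reliably stop that, whereas oil helps keep them inside.

I will set out 50 µL pools on about eight thicknesses of parafilm. The septic group gets a rinse and a quick dip in bacteria (OD600 of 10 in PBS) before entering oil. My sterile and unwounded groups, needed at every harvest, get clean oil only. I will pierce submerged larvae laterally at abdominal segment 7 or 8 with a roughly 1 µm tip. Every group then spends ten minutes in oil on ice before feeding again.

I have no measured yield to plan from, so I will rehearse on Tuesday, scoring extrusion after the ice and survival on Wednesday. Wounded animals count only with a melanized clot and nothing protruding. I will confirm infection by comparing host-normalized 16S rRNA with that of uninfected larvae.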